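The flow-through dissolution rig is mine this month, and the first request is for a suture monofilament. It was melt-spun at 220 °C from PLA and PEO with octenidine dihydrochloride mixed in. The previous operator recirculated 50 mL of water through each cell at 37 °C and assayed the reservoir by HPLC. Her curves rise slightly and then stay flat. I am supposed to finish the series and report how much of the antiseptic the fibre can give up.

Flat curves arise either when the polymer holds on to the drug or when the liquid cannot dissolve any more. The second is plausible here, because melt temperatures near 220 °C can sharply reduce octenidine's water solubility without destroying its activity. Recirculating the same water adds no capacity, and HPLC only sees what has dissolved. I could be reporting a trace when most of the load is releasable.

I therefore need powder heated as it was during spinning. I'll find its solubility in 2 wt% Tween 20 at 37 °C and fill each loop with enough of that solution to dissolve the fibre's drug content at least three times over. Other cells will get water or simulated wound fluid, as Tween probably flatters what tissue would receive. I'll calibrate in each medium, confirm that heated and unheated drug give matching peaks, and extract the fibres afterwards.

A large rise in Tween would implicate the medium, while drug left in the fibre in both would implicate the polymer. Little evidence exists on this, and Tween may also help by wetting, so I'll compare both powders' water solubility myself.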